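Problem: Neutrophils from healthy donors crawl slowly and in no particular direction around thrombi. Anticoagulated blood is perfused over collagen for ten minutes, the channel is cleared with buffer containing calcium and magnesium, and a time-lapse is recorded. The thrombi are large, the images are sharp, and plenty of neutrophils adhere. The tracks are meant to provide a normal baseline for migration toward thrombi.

Neutrophils crawl upstream while flowing whole blood keeps thrombi growing, probably following attractants carried downstream. Washing or stopping flow slows them and removes that preference, even with calcium and magnesium present. Your movies therefore cannot provide a normal baseline.

Repeat the experiment with blood flowing throughout.

1. Add 1 µM DiOC6 and 2 µg/mL Hoechst directly to hirudinated blood less than three hours old.
2. Perfuse over fibrillar collagen (0.2 mg/mL) at γ = 100 s⁻¹, setting Q = γwh²/6 for channel width w and height h.
3. Allow ten minutes of growth, then film for twenty without changing fluid or rate.
4. Segment thrombi at successive times, exclude rolling cells, and measure speed, step angle to flow and distance to the nearest thrombus edge.

Most healthy donors should show upstream bias and lie closer to thrombi than randomly placed tracks matched in number, length and speed. Otherwise, check flow, shear and thrombus growth first. Evidence on the size of the slowing is thin, so measure it in a separate washed channel.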